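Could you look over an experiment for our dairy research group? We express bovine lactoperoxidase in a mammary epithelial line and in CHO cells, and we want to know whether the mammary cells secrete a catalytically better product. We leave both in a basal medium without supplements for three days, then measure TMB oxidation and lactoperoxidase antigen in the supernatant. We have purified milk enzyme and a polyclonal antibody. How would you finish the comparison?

Three days in unsupplemented medium is a long time for a heme peroxidase to go unprotected. Cultures generate hydrogen peroxide, and the related enzyme myeloperoxidase is irreversibly inactivated by it while staying detectable as antigen. Unequal losses can even invert the order of two hosts. Lactoperoxidase needs its own test, which I would run as follows.

1. Grow each host in darkened, complete medium with and without catalase, changing it daily. Try doses around 0.5 µM, seeking one beyond which neither host's specific activity improves. Include untransfected cells with catalase.

2. Supplement harvests with 50 nM catalase and 1 mM PMSF, clarify them and freeze at −80°C. This alone cannot repair earlier damage.

3. Confirm that your antibody captures milk enzyme in active form. Capture the samples and wash before adding TMB, since leftover catalase competes for peroxide and serum interferes.

4. Quantify antigen in separate wells. Read both assays against milk enzyme and compute 100 × active/total.

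Credit the mammary cells with a better product only if they lead at saturating catalase.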